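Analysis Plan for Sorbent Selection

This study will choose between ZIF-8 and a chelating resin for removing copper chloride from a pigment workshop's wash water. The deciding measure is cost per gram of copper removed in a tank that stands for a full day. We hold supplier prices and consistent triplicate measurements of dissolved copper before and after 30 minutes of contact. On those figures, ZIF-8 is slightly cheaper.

Costing will await plateau measurements, because ZIF-8 can release captured copper as its structure changes. Losing a fifth to a quarter of the early uptake could reverse our ranking, however consistent the triplicates. Since evidence across laboratories is mixed, the analyst must check both sorbents, sampling frequently through two hours and again at 6 and 24 hours. A concentration rise exceeding replicate scatter will count as release. We will average late concentrations that agree within error, calculate uptake as (initial concentration − late concentration) × volume ÷ initial sorbent mass, and rank by price per gram divided by that uptake.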